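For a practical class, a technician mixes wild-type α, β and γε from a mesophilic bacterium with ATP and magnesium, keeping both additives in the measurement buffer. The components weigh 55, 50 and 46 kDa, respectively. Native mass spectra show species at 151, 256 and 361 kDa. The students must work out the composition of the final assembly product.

Each αβ pair adds 105 kDa to γε, so M = 46 + 105n and n = (M − 46)/105. The peaks therefore contain one, two and three pairs.

This series can end early when an analogue such as AMP-PNP or a catalytic-site mutation disturbs ring completion. Results on that differ among laboratories, so check any such substitution against ATP yourself. Here the proteins are wild type and the ligand is ATP itself, so neither disturbance is present. Read the top mass directly as α₃β₃γε, with no analogue screen needed.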